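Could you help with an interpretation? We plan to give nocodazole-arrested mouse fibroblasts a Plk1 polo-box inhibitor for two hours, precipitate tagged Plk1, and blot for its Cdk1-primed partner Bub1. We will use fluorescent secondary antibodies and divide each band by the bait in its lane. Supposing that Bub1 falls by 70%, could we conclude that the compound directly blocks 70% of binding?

Uneven precipitation is the usual objection, but dividing by bait covers that. My concern is that a single drug-sensitive difference is being assigned to a single action. When a drug reaches two processes that feed one measurement, the difference contains both. In neurons, gadolinium blocks an inward sodium leak and apparently an opposing outward current too, making the leak look too small.

Your error would run the other way. Plk1 helps activate Cdk1, which creates Bub1's docking site. If lost priming halved recovery, a 40% block would read as your 70%.

In HeLa cells, Cdk1-primed partners can lose a third to over half of their recovery without competition, even with nocodazole and okadaic acid, probably through that feedback. Other labs' findings vary, and for fibroblasts this is only a suspicion. Test it with a mutant bait verified to bind phosphopeptide but resist your compound. Any Bub1 lost from it is lost indirectly or off-target. For your estimate, measure phosphorylated PBIP1, which Plk1 primes itself. It should fall on wild-type bait while holding steady on resistant bait and in the input.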